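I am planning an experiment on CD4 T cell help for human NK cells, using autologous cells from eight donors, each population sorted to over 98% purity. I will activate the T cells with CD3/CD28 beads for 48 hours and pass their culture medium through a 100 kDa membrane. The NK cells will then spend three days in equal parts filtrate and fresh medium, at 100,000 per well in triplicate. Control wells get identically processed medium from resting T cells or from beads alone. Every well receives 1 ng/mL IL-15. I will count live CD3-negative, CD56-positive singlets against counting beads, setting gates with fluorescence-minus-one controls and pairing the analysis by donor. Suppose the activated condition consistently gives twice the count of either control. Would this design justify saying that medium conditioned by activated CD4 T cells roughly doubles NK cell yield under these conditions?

Your claim concerns what the medium does to the number of NK cells recovered, so the main threats are things that could imitate extra NK cells or act without coming from the T cells. Carried-over cells and activation beads cannot cross an intact 100 kDa membrane, and anything soluble shed by the beads is covered by your beads-only control. The few T cells contaminating the NK sort might grow, but the CD3 gate excludes them.

Could the gating exaggerate the difference? Cytokines can raise CD56, making stimulated cells easier to include. However, your cells start highly pure, all receive IL-15, and fluorescence-minus-one controls place the boundary, so it is unlikely that half the control population would slip below it. Activated NK cells also form clumps, which a singlet gate discards, but that would tend to shrink your effect. Counting beads give you absolute numbers, so a change in proportions cannot masquerade as growth.

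Activated T cells will have consumed more nutrients than resting ones. Adding half fresh medium softens that difference, and depletion would more probably hinder the NK cells than help them. The membrane may retain large factors or vesicles, so your result belongs to the filtrate, as your methods will make clear. Eight paired donors are reasonable for a consistent twofold effect, with triplicates averaged within each donor.

A count on day three cannot separate more division from less death, and the design cannot identify the active factor, although IL-2 is an obvious candidate. Neither gap touches your sentence. Yield includes both survival and proliferation, and an effect due entirely to IL-2 would still be an effect of conditioned medium. The low dose of IL-15 may influence its size, which your phrase about these conditions already allows for.

So yes, I am confident that the result you describe would justify the statement. Run the experiment as designed, and report that the filtered conditioned medium roughly doubled live NK cell yield at three days relative to both controls, giving the paired ratio and its confidence interval.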